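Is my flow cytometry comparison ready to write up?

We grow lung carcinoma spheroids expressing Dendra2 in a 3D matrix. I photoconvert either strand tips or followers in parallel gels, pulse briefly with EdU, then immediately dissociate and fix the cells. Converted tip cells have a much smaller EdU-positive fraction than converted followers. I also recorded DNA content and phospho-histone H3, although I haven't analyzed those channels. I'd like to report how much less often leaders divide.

Reporting the EdU ratio as a division ratio could get even the direction wrong. Your photoconversion marks where a cell was at one moment. If cells replicate as followers and advance in G2, the tip sample collects EdU-negative cells that are about to divide.

Reopen the unused channels and gate carefully on single cells. Count EdU-positive cells as S, phospho-histone H3-positive cells as M, and 4N cells negative for both as provisional G2. Calculate G2/S for each population. Without position changes or differences in phase length, the values should match. A higher value in leaders suggests G2 cells are arriving from behind. Compare raw M fractions to predict which group divides more, and verify G2 in intact strands by cytoplasmic cyclin B1 without phospho-histone H3.

Next, vary the pulse from 15 to 120 minutes, fixing intact gels immediately. With drift, newly arrived G2 cells, which are EdU-positive, lie near the S-phase cells, while older, unlabeled G2 cells lie farther forward. Late S cells can contaminate the youngest group.

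Not every lab sees this behavior, so confirm your conclusion with live counts of divisions per cell-hour.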